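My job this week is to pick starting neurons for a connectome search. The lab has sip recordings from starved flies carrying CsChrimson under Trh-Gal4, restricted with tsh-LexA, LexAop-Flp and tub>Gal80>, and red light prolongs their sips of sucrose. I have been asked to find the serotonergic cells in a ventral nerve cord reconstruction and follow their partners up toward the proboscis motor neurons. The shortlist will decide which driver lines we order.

My starting set has to cover everything that genotype activates. Besides cord neurons, the flip-out can label a few brain cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Those SEL cells sit where sugar-responsive neurons do, so tracing only from the cord could miss the responsible circuit entirely.

I'll check both clusters for tagged CsChrimson in several serotonin-stained brains. Meanwhile, I'll assign the phenotype to the combined population and keep three candidate lists: cord, SEL and PLP. I'll narrow to the cord only if longer sips survive verified removal of brain expression.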